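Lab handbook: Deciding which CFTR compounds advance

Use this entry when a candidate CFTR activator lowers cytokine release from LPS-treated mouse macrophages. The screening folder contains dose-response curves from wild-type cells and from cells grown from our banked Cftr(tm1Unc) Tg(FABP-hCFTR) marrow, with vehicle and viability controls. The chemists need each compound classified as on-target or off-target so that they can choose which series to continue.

Calling a compound off-target because it still works in these knockout cells could discard a good series. Their intestinal rescue transgene is also expressed in macrophages, so the compound may be acting on human CFTR.

1. Mark the existing classifications as unresolved. The banked cells probably retain the target, though its channel activity in them is unproven.
2. Obtain Cftr-null marrow without the transgene, plus marrow from wild-type littermates. This matters most, because the test requires an absent target. Reordering the same strain is unlikely to help.
3. After differentiation, run RT-PCR on DNase-treated RNA for both human CFTR and the disrupted mouse region. A mouse assay alone would pass cells that express the transgene.
4. Include wild-type macrophages, human epithelial cells that express CFTR, and reactions lacking reverse transcriptase. These expose failed assays and contaminating DNA.
5. Check protein with an antibody that detects either species, since protein is what the compound binds.
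6. Repeat the curves. Activity that disappears in verified null cells supports CFTR dependence, while activity that persists points to another target.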